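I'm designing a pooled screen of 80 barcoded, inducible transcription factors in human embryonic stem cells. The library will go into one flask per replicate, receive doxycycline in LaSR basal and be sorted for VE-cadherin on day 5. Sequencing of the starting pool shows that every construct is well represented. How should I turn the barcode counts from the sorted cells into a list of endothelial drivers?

Ranking by enrichment from one culture condition is standard, but it buries factors that need different handling. SOX17 can convert around ten times better after sparse replating, and ETV2 about three times better in plain DMEM/F12 than in LaSR basal.

Divide your library into six arms: LaSR basal, mTeSR and DMEM/F12, each with and without a day 2 passage. Passage onto laminin-511 fragment at 18,000 cells/cm², maintaining doxycycline and adding 5 µM Y-27632. Calculate enrichment against each arm's unsorted cells. Replating is little tested beyond SOX17, so retest hits from any arm individually.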